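An integrin on one cell can recover neuropilin from a neighbouring cell, but may need neuropilin in its own membrane to do so. Mixing cells that each make just one of these proteins then gives a reproducible false negative.

A peptide presented to T cells can likewise lose potency when its flank is shortened, although its binding core is untouched. The outer residues possibly stabilise its hold on the presenting molecule. Each minimal design omits a contributor that looked dispensable.

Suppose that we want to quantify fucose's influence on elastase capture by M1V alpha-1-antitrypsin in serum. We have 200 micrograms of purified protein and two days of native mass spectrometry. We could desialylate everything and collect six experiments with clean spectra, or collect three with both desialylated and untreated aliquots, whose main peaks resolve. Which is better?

The first option examines only a reduced system, where effects needing outside support are underestimated however often they are measured. The sialylated tips are the omitted contributor here, since core fucose appears to work by repositioning them. Desialylated M1V retains its fucose, but monofucosylated and non-fucosylated forms bind essentially alike. Six experiments would give a precise and misleading null.

Choose the second option, which tests what digestion does to function. Confirm complete desialylation, give both aliquots the same substoichiometric elastase dose, and compare complex-to-free ratios for peaks 146 Da apart. Expect a fucose advantage only in untreated M1V, report that as the answer, and check other variants afresh.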